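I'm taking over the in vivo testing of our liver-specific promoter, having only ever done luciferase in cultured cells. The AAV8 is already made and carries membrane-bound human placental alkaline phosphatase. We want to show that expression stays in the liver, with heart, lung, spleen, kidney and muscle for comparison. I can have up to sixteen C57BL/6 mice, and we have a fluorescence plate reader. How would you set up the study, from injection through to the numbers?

I'd use six mice at 1e11 vector genomes each, six at 1e12 to expose leakiness, and four given vehicle. Use one sex at about eight weeks old, since male livers transduce better.

- Inject 100 µL by tail vein, warming the tails first. At three to four weeks, perfuse with PBS and collect liver last to avoid carryover. Freeze pieces for activity, DNA and RNA, and fix another for two to four hours in 4% PFA.
- Homogenize in Tris-buffered saline with 1% Triton X-100, since hPLAP is membrane anchored. Avoid phosphate, which inhibits it. Measure protein, then heat at 65 °C for an hour to suppress mouse phosphatases.
- Assay duplicates in black plates with fresh 1 mM 4-methylumbelliferyl phosphate in diethanolamine buffer, pH 9.8, containing 0.5 mM magnesium chloride and 10 mM homoarginine. Read at 360/450 nm for 30 to 60 minutes at 37 °C alongside PLAP standards, diluting liver until the rate is linear.
- Report activity per mg protein for each mouse against the same organ from vehicle controls, because residual background varies. Give liver-to-organ ratios, using the detection limit for negative organs.
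- Kidney can retain high endogenous activity despite heat and homoarginine, making a specific promoter look leaky. Claim expression there only if it exceeds vehicle and staining or hPLAP mRNA agrees. If vehicle reads similarly high and staining is negative, leave kidney out of the ratios and explain why.
- Measure vector genomes by qPCR, because AAV8 itself favors liver and a silent organ may simply have received little vector.

Heated cryosections stained with BCIP/NBT will catch rare positive cells that homogenates dilute away. If you can get a ubiquitous-promoter AAV8, substitute it for the low-dose group at 1e12, as that tests promoter specificity most directly.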